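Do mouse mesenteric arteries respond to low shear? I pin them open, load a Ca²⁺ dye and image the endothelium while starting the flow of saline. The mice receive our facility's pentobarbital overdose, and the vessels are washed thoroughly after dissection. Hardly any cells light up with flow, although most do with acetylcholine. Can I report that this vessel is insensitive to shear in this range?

Check the euthanasia drug first. In rat carotids, some pentobarbital formulations (Pentoject, but not Euthatal) almost abolish flow-evoked Ca²⁺ signals despite washing. Acetylcholine still works, so your control cannot reveal the problem. The evidence comes from one laboratory and is not established in mice, so test it yourself. Kill a few mice by your approved CO₂ procedure and a few with your exact product, then compare the percentage of cells responding to identical flow without agonist. If only the CO₂ vessels respond, switch to CO₂. If neither group does, verify perfusion before claiming insensitivity.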